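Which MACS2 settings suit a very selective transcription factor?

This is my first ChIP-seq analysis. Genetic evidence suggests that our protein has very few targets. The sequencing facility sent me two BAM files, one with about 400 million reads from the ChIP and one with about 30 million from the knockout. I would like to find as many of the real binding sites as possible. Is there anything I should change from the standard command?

Most people would feed both files to MACS2 and trust it to even out the depths. With few sites and a gap above tenfold, however, that can return roughly half the peaks you would get from a fraction of the ChIP reads. The reason is unsettled. Duplicate removal may cap narrow peaks while background keeps accumulating.

Instead, take five random samples near your knockout's depth, with duplicates still present. Your fraction is 30/400, so use `samtools view -b -s 1.075`, changing the integer seed each time. Call every sample against the knockout at the default q-value. Run the standard full-file command alongside them, because this advice rests on little evidence, and prefer the samples if they find more.

Next, check for overlooked sites. Call the samples again with `-p 0.001 --scale-to large --nomodel --extsize L`, where L is the cross-correlation fragment length. Filter every pair by irreproducible discovery rate and keep what consistently passes 0.01. Getting the same sites back suggests the list really is short. All five samples share one library's artifacts, so confirm with an independent ChIP.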